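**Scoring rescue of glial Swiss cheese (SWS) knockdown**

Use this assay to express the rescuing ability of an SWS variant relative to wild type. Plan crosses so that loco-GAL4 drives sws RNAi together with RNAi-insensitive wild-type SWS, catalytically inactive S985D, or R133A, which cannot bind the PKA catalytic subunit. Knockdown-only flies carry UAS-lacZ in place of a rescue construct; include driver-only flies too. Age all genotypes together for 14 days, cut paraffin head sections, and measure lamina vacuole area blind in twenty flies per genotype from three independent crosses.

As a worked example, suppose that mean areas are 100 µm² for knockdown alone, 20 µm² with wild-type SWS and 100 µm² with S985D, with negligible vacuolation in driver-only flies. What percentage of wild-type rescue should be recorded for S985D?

I first need to know whether the knockdown-only flies are a fair baseline. An extra UAS construct could dilute GAL4, weaken the RNAi and mimic rescue. However, these flies carry UAS-lacZ, so the transgene load is matched, and S985D shows no improvement for dilution to explain anyway.

Next I wonder whether S985D could fail simply because little protein is made. It is RNAi-insensitive and uses the same driver, so it would have to be poorly expressed or unstable enough to erase all benefit. A blot would check that before I drew a firm mechanistic conclusion, but replacing the catalytic serine already explains the failure, and the score describes the construct's performance either way.

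For the scale, I need the improvement that wild type actually achieves, which is 100 − 20 = 80 µm². The negligible vacuolation in driver-only flies tells me that this is 80% of complete rescue, but wild type is the requested reference. S985D improves the area by 100 − 100 = 0 µm².

I would therefore record 100 × 0/80 = 0% of wild-type rescue for S985D, consistent with glia needing SWS catalytic activity.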